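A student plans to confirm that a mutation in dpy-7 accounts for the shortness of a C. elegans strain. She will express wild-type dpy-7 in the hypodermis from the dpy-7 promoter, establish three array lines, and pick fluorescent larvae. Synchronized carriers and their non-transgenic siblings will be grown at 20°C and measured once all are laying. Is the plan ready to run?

Any rescue relies on the promoter suiting its product as well as reaching the right cells. With a Smad, the dpy-7 and rol-6 promoters can fail to restore length, possibly because expression tied to molting leaves gaps in signaling. The evidence is mixed across laboratories, and such experiments are best begun with elt-3, with any negative checked in combination with pharyngeal expression.

The difficulty presupposes a mismatch between driver and product. DPY-7, however, is itself a cuticle collagen, and it will be made from its own promoter on its normal schedule. Collagen promoters are appropriate for cuticle genes, and this pairing is known to rescue.

She should proceed as written, keeping the dpy-7 promoter and comparing each line's mean length with that of its siblings.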